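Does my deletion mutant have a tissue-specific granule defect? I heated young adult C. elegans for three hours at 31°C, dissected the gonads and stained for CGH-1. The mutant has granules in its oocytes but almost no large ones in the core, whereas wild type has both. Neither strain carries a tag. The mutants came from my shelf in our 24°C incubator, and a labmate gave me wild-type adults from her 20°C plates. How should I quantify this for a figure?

**Best answer:** A figure made from these slides could credit your deletion with an effect of the incubator. Even wild-type worms lose nearly all large heat-induced core granules when raised at 24°C, while their oocytes go on making granules. This happens without any tag, and adding an hsp-16.2 reporter would not expose it, because warm-raised worms still induce that.

Repeat the experiment before counting anything.

1. Stay with CGH-1 staining, which spares you any worry about transgene silencing in cooler cultures.
2. Hatch and grow both genotypes side by side at 20°C, never letting them starve, and write down the thermometer reading. This is the essential correction. Matching them at 24°C would leave both nearly negative, and a short cool spell is not known to undo warm growth.
3. Around two days after the L1s go onto food, transfer mid-L4s to new plates for a further 18–20 hours at 20°C.
4. Seal seeded plates of each genotype and give them three hours in a 31°C water bath. Retain an unheated set at 20°C.
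5. Dissect and fix without delay, as the granules are gone after about four hours of recovery.
6. Define size categories using pilot slides of stressed and unstressed wild type raised at 20°C. Report the fraction of cores with large, small or no granules, ignoring the P granules around nuclei. Keep a separate tally for oocytes.

Nearly all heated wild-type cores should contain large granules, against no more than about one in twenty unheated cores. If the mutant still fails under those conditions, you have a phenotype worth pursuing. Confirm its genotype, including tiar-1, whose loss produces this same staining pattern.

The temperature effect has not been widely replicated. Including wild type grown on your own shelf will tell you whether it can account for your first result.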